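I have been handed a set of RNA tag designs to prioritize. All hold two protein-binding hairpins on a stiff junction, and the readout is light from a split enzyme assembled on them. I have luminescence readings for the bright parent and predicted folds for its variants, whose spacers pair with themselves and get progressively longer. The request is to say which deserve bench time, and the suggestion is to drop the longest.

Dropping the longest could discard useful tags, because orientation matters more than reach. I need to count added base pairs, roughly half the added nucleotides, and multiply by 33 degrees. Multiplying nucleotides directly would double every angle.

So I expect darkness around 8 to 11 extra nucleotides, near half a turn, even with floppy protein linkers. Around 18 to 22, the halves should face each other again and give reduced light. I'll keep those. This rule comes from a single scaffold family, so I'll include intermediate lengths to locate my own trough.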